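A gel reports how far material travels, and unlike materials can travel equally far. When nicks in DNA are labelled with fluorescent nucleotides, for example, impurities from the dye stock can run alongside the DNA. The band looks crisp and lies well clear of free nucleotide, yet it overstates the labelling. However tidy a band is, its contents must be established by some other property.

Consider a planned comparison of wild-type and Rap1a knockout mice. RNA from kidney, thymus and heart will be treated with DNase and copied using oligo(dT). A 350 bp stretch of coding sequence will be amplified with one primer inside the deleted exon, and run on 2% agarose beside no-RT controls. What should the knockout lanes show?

Here, too, distance travelled is the only evidence of identity, so any other 350 bp product will pass for the intended one. The counterpart of the dye impurity comes from retrocopies, spliced messages that have re-entered the genome elsewhere. Mouse Rap1a happens to have two, closely resembling the parent and untouched by the knockout. Because their RNA can carry both primer sites at the same spacing, expect full-sized bands in knockout tissues even with empty no-RT lanes. A complete deletion will look incomplete.

Dye impurities can be removed on a spin column, but these products must be distinguished by sequence. Begin by searching the genome for intronless matches to the mRNA, and find a restriction site present only in the parental amplicon. Run digested and undigested products from each genotype, including pure parental product to show that cutting is complete. Wild-type tissue expressing both sources should give fragments plus an uncut band. In the knockout, look for loss of the fragments as the evidence that the intact parental transcript is gone.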